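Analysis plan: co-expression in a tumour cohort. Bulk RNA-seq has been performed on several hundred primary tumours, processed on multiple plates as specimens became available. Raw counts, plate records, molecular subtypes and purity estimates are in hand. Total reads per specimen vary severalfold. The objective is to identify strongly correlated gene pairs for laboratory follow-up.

The severalfold spread in total reads matters here, particularly if it follows processing date. Counts for many genes are not proportional to library size. A gene with log-scale slope b against the scaling factor retains slope b − 1 after global normalization, and these leftover trends can produce or mask strong correlations. Neither unremarkable principal components nor restriction to one plate rules this out.

**Assessment.** We will define L as the log total of filtered raw counts and obtain its Spearman correlation with every normalized gene. Both tails will be compared with the null expectation that about 95% fall within ±2/√n for n tumours. For candidate pairs, however highly expressed, we will plot both genes against L and report rAB beside (rAB − rAL·rBL)/√[(1 − rAL²)(1 − rBL²)]. Ordinary scaling will be retained if dependence is negligible.

**Correction.** Otherwise, RUV-III will be applied to the tumour-by-gene matrix of log raw counts, Y.

1. Wherever a subtype has at least 12 tumours on a plate, the three largest and three smallest libraries will be averaged separately, forming a replicate set of two pseudo-samples. Analogous sets will span plates, and purity extremes if purity is judged unwanted.
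2. Negative controls will be drawn from housekeeping genes that show technical variation but little biology.
3. Each set will be centred on its own mean. The first k right singular vectors of the stacked pseudo-samples will define α.
4. From the centred control columns Yc and the control columns αc, we will estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹ and correlate genes in Y − Wα.

**Acceptance.** We will use the lowest k that removes gene-level dependence and preserves subtypes and established co-expression. Per-gene regression on L will serve as a sensitivity analysis, since RUV-III has not been shown to outperform it. Both can remove biology confounded with L. Priority pairs will require independent-platform confirmation and a separate review of cell composition.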